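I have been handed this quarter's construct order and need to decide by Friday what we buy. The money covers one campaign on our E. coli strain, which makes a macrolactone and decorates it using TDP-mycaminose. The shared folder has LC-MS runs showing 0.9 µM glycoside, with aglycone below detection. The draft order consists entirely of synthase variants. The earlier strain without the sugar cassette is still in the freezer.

Before ordering, I need that freezer strain growing beside the producer. Absent aglycone cannot clear sugar supply, because the cassette may have depressed total polyketide output. I'll divide molar glycoside plus leftover aglycone by the earlier strain's aglycone. Near one, the draft order stands. Far below one, I'll spend on knocking out whichever of rmlC, wecDE and vioAB we carry, sparing rmlA and rmlB. Closing those precursor drains might give tenfold, against perhaps twofold from the synthase. That expectation rests on desosamine, so I'll check our knockout against its parent.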